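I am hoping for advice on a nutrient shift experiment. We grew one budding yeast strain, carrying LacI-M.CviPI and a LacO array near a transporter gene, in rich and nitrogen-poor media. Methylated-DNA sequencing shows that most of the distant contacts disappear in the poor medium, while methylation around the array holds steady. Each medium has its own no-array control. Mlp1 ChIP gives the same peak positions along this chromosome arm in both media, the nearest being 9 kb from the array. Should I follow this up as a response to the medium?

Yes, that is the reasonable reading. Losing distant signal while keeping local signal can be a placement effect when a pore anchor lies within about 3 kb of the array, probably because the array then cannot roam. I would have considered that if the shift had created an attachment site next to your insertion. Your ChIP puts the closest one at 9 kb in both media, so keep the strain and analyze it normally.

First, score each medium against its own control, region by nucleosome-depleted region, using cutoffs of log2 fold change above 0.7 and adjusted P below 0.05. Treat anything past 30 kb or on a different chromosome as distant, and state the 9 kb spacing with both counts.

Next, compare enrichment between media directly, so that regions slipping just under a cutoff are not mistaken for large losses. Ask whether the lost partners are Mlp1-bound more often than nucleosome-depleted regions in general.

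Finally, test a few of them by targeted 3C in both media. To learn whether the rich-medium contacts need the pore, repeat that map after deleting both MLP1 and MLP2.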